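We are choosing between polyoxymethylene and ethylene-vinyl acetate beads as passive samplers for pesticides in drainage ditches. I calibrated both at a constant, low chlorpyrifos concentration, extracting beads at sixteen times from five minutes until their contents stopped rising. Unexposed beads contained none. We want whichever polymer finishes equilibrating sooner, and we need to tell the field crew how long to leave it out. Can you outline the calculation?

Both decisions depend on the slow final approach to equilibrium, so separate that from the quick initial loading that occurs as diffusion layers build inside the beads. A single exponential pinned at zero blends the two. It may look excellent yet overstate k severalfold, by a different factor for each polymer, so you could choose the wrong sampler and retrieve it too soon.

Leave the unexposed beads out of the regression, and fit q = qe − (qe − q0)exp(−kt) with all three parameters adjustable.

Use those estimates to start a numerical fit of dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], with q(0) = 0 and positive parameters. Try several relaxation times τ, starting the initial rate r0 near q0/τ. Adopt this version if it reliably removes patterns in the early residuals.

For each polymer, read off when the fitted curve reaches 95% of its plateau qe. If both models fit equally well, plan around the longer time. Independent testing of this approach is limited, so leave some beads out longer as a check.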